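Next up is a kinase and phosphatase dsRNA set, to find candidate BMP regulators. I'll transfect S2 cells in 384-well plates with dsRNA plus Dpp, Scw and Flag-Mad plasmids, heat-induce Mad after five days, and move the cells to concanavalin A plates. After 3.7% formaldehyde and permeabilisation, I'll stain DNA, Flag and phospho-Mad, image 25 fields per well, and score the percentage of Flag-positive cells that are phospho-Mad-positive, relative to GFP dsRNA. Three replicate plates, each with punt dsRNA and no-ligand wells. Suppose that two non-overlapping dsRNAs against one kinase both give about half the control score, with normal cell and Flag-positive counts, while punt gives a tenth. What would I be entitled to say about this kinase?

Your score responds to how many Flag-positive cells carry enough phospho-Mad antibody to cross a threshold, so the first question is whether that could distort a graded change. It can: a modest shift moves many cells if they sit near the threshold, while a substantial one may go unnoticed in very bright cells. That mainly costs you missed hits and a linear scale. It would not give a reproducible halving if the staining were unchanged. Punt at a tenth, together with the no-ligand wells, also shows how little of the score can be background or Flag bleed-through.

If this kinase had no bearing on the assay, both dsRNAs should sit near GFP. Two non-overlapping sequences are unlikely to share an off-target, and normal cell and Flag-positive counts argue against death, poor attachment or failed transfection.

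The same signal could fall if the cells made less Mad or less ligand. Weaker heat induction could leave cells Flag-positive but too dim for phospho-Mad, although a drop large enough to halve the score would probably also push some below the Flag threshold. You can check this in the existing images by comparing phospho-Mad at matched Flag intensity. Reduced Dpp or Scw production or secretion remains possible because the cells supply their own ligand, but that is a question about where a hit acts, which a primary screen normally leaves open.

You would be entitled to call this kinase a good candidate positive regulator of BMP signalling, needed for normal Dpp/Scw-driven phospho-Mad accumulation in this S2 assay. Report that knockdown halves the fraction of responding cells, which need not mean half as much phospho-Mad, and don't infer that the kinase phosphorylates Mad directly. Adding recombinant Dpp and blotting for phospho-Mad and total Mad would be the natural next step to size the effect and separate ligand production from response.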